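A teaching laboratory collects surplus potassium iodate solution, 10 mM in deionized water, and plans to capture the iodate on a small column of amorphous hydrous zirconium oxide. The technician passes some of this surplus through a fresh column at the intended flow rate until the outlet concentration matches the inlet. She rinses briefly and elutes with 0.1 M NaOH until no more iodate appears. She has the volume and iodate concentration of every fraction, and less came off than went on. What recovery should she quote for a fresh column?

She should quote the ratio of iodate released to iodate bound, just as she measured it.

That ratio can mislead when a column is tested with concentrated pure iodate and then used on more dilute water containing sulfate. The residue that resists alkali depends on how the column was loaded, and it largely disappears with such water. Here, however, the test solution is the very surplus that the column will treat, applied at the working flow rate. No second loading experiment is needed.

For each loading fraction, subtract the outlet concentration from the inlet concentration and multiply by the fraction volume. Add these products to obtain the amount bound. Next, multiply concentration by volume for each alkaline fraction and add the products to obtain the amount released. Then calculate:

Recovery (%) = 100 × amount released / amount bound.

With this feed, it is normal for roughly a tenth to a fifth to stay behind. She can confirm the shortfall by measuring iodine on the solid, and should label her figure as first-cycle recovery.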